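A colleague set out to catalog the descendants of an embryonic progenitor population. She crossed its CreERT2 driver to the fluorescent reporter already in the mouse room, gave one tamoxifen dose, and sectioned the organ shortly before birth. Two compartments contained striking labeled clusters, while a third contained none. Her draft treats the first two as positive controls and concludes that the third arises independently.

The controls show that some cells recombined and that those cells are easy to see. They do not show what fraction of progenitors was marked. After one pulse, a bright reporter may mark less than a tenth as many cells as a dim one at the same locus, leaving real descendants unrepresented.

She should breed littermates carrying the driver with either her reporter or a second one chosen for efficient recombination. Rankings are not well established across drivers, so she must measure labeled cells over live cells by flow cytometry and compare reporters within each of several litters. She should then search thick confocal sections and calculate, for each reporter, the proportion of labeled cells bearing the third compartment's marker. A newly found fate needs a second marker, confirmation of driver expression at induction, and clean tamoxifen-free controls.

Without that work, the claim of independent origin should be replaced with: "We saw no labeling in this compartment, although incomplete reporter recombination may have hidden a contribution."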